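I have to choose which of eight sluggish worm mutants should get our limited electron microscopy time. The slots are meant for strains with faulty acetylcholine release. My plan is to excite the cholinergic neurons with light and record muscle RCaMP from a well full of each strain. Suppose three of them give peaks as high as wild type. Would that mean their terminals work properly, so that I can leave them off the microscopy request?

It would not, and I could be dropping the very strains I want. Both *unc-17(e113)*, defective in vesicle loading, and *unc-13(e1091)*, defective in priming, reach normal peaks in pooled recordings. Their defects show as an earlier decline during sustained stimulation. My shortlist needs that information too.

1. I will start from the working setup: cholinergic ChR2(C128S), muscle RCaMP, about 1,000 animals per well and continuous 590 nm imaging light. Blue light stays on for 120 seconds at 1.4 mW/mm².
2. I will subtract baseline and the blue-light offset, keep the raw peak, and calculate N(t) = ΔF(t)/ΔF(peak) for each well.
3. Before the candidates, I will run *unc-17(e113)* beside two wild-type pools, in three replicates, at standard and dimmer light. Its normalised trace should drop below wild type after roughly 20–25 seconds.
4. If that drop reproducibly exceeds wild-type scatter, I can proceed. If it does not, the decline cannot score that strain on my rig. Peaks separating only in dim light would suggest that the stronger stimulus hides the defect.
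5. With the control working, I will compare peaks and declines for all eight. For ranking, my first try will be mean N(t) over 90–120 seconds, validated on fresh controls.

What would the three normal peaks mean then? A strain that also fades early remains a good candidate. I could not name its faulty step, since loading, priming and recycling mutants can all behave that way. A strain with a normal decline remains unresolved, because the priming mutant *unc-18(e234)* does not fade early either. Nor should I discard a high responder, as reduced release accompanies a larger response in *unc-2(ra612)*.

I will hold the request until I have the full traces, include the early decliners among my priorities, and put the apparently normal strains forward for patch clamp.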